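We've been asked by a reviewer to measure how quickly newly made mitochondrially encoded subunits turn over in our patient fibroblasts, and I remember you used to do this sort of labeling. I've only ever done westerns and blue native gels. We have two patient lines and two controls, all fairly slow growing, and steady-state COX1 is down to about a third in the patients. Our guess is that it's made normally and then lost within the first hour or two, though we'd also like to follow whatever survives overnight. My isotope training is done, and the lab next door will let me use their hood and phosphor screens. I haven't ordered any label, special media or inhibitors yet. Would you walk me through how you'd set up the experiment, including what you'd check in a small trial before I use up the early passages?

I'd do a 35S pulse-chase, blocking cytosolic translation with anisomycin. It washes out, whereas emetine is irreversible and only suits pulse-only measurements. Order 35S methionine/cysteine, DMEM lacking both, dialyzed serum, anisomycin and chloramphenicol.

Use one 80% confluent 60 mm dish per time point. Starve for 30 minutes in labeling medium with 10% dialyzed serum, adding 100 µg/mL anisomycin for the last five. Pulse for 30 minutes at 200 to 400 µCi/mL, since longer labeling would hide early loss. Wash three times, chase in warm complete medium with extra cold methionine, and harvest at 0, 0.5, 1, 2, 4 and 17 hours.

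Run 30 to 50 µg on a 15 to 20% gradient gel. Don't boil the samples, because COX1 aggregates. Coomassie stain for loading, dry, and expose for several days. Compare synthesis at zero, then plot each line against its own zero.

Run the trial on late-passage controls, comparing 15, 30 and 60 minute pulses, and take the shortest giving quantifiable COX1. Include an overnight chase to check survival, and a dish with 100 µg/mL chloramphenicol added during labeling, which should erase the mitochondrial bands.

If the signal is weak, increase the label or exposure first. Many protocols boost it with chloramphenicol pretreatment, but that builds up nuclear-encoded partners and could alter the turnover you're measuring.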